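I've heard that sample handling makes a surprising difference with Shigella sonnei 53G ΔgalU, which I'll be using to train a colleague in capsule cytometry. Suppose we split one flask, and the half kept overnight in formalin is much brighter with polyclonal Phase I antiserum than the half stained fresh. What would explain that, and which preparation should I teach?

Expect that difference. Fixed cells of this strain label strongly and specifically, while live ones label poorly and irregularly despite making capsule.

The mechanism remains unproven. Handling may dislodge loose capsule that formaldehyde would otherwise tether through its amino groups. Alternatively, fixation may let antibody reach periplasmic polymer.

Either way, a dull live sample doesn't show that capsule is missing. Teach your colleague to put unwashed cells into 0.5% formalin in PBS at 2 × 10^7 CFU/mL, rock them overnight at room temperature, and wash and stain the following day.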